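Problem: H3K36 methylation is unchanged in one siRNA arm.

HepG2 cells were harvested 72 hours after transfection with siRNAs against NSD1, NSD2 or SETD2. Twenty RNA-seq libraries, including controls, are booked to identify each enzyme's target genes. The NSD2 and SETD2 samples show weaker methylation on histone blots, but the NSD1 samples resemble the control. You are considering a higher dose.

Likely cause: There is almost no NSD1 to deplete. Although widespread elsewhere, its transcript reaches only about 1% of TBP in HepG2, or less. More siRNA will probably just add off-target effects.

Remedy: Before making libraries, compare your untreated stock with an expressing line by RT-qPCR and western blot for all three targets, whatever phenotypes have been published. Judge raw Ct values against a control lacking reverse transcriptase. Retain the NSD1 arm if knockdown removes a band of the expected size. If NSD1 is undetectable, reassign those libraries to an NSD2 and SETD2 double knockdown.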